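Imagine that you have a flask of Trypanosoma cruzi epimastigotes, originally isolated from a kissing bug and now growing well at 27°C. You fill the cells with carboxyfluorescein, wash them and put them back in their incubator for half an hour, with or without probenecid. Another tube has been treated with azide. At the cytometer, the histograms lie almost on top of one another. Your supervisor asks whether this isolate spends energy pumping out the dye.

You cannot answer yet, because the best temperature for growing a parasite may be a poor one for detecting its transporters. At 27°C, these treatments may move fewer than a fifth of the cells into the bright gate. At 37°C, expect something nearer a third to a half. Warm controls probably empty faster, although loading may change too.

So repeat the experiment at 37°C, keeping a parallel set at 27°C to describe transport at insect temperature. Use about 7.5 mM probenecid or 600 µM indomethacin, since lower doses can hide inhibition, and include 200 µM MK-571. For the energy question, pretreat with 40 mM azide for an hour in glucose-free PBS, keeping those cells and their controls in PBS.

Load with 5 µM carboxyfluorescein diacetate for thirty minutes, wash, and allow thirty minutes of efflux, with transport inhibitors present in both stages. At each temperature, count cells above the control's 95th percentile and subtract the control's percentage. Check viability in the warm tubes. Evidence across strains is thin, so let your two sets show how your isolate behaves.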